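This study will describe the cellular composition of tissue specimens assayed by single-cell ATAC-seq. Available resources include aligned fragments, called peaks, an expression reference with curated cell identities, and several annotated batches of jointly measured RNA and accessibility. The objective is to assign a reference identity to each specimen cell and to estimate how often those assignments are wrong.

The primary accessibility input will be gene activity, defined as fragments within the gene body and 2 kb upstream. The joint batches will bridge the assays and share their gene definitions and normalization with the specimens. Although bridging permits peak input, peaks are so sparsely detected that their extra enhancer detail may come with higher error.

We will regress a +1/−1 matrix of the K reference identities on normalized expression by partial least squares, tuning from K components by cross-validation. Applying this model to bridge RNA will give rescaled, continuous identity scores. A second partial least squares model will predict those scores from bridge gene activity. Each specimen cell will receive the identity with its largest rescaled prediction.

Because support for this choice is limited to one healthy tissue and mainly to broad types, peaks will be evaluated alongside it. After harmonizing label categories, each batch will act as the bridge while the rest are predicted from accessibility alone. The mean of the per-type misclassification rates will determine the final input and normalization. Analyses of individual regulatory elements will use peaks.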